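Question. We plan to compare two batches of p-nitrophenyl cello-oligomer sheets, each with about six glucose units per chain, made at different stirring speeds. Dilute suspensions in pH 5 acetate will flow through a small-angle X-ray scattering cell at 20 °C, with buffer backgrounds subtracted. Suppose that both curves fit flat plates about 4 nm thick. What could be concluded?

Model answer. Inferring a particle's form alongside a believable thickness calls for care when the measurement involves attaching it to something. A surface probably can rearrange assemblies or select among them. In liquid AFM, this material gives rigid sheets when dried and rehydrated on mica, but soft, round, poorly tracked features of similar height on graphite, which is why mica is used.

That effect requires a support. Here the signal comes from particles moving freely in buffer, so nothing has been deposited or selected by adhesion.

The fits can be read in the ordinary way. Both batches are consistent with plates one upright chain thick, and stirring speed has no detectable effect on that thickness. Report it as the value in suspension, with no comparison of supports.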